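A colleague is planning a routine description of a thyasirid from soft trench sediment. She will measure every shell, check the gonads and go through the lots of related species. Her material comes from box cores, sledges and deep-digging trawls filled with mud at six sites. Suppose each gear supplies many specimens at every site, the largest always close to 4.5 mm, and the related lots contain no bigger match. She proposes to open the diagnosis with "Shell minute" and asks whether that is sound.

Her plan is sound. A small upper limit is doubtful when a trench thyasirid is known only from cores and sledges, because these can gather hundreds of little shells and miss larger ones with a different outline. In that case neither the number of specimens nor their ripeness shows that growth has finished, and a reviewer should ask whether any deep-digging trawl samples are available.

Her collection already includes them. The trawls supply large volumes of deeply dug sediment from six sites, with many specimens that stop at the same length as the rest. Her check of related species also covers the chance that large individuals were put in the wrong jar. This is the evidence on which a species can reasonably be called minute, so she has no need for deeper sieving or a statement that full-grown size is unconfirmed.

She should list the gear and sieving depth as usual, report the ripe sizes and the maximum separately, and submit the diagnosis with "Shell minute" as written.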